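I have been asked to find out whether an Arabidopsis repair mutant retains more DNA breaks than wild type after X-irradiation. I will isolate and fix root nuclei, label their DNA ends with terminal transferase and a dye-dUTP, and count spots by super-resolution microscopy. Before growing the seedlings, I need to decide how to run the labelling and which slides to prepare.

More spots could just mean more background. In fixed human cells, longer reactions with less natural dNTP apparently yield more signals, without proof that these are breaks. Plant nuclei could behave differently, so I need irradiated and unirradiated slides for every condition.

I'll start at 50 µM dye-dUTP, 10 µM total dNTPs, 37 °C and 12 hours, then try one hour and, separately, 100 µM dNTPs. Each time gets a no-enzyme slide, and thresholds stay constant. For both genotypes, I'll use the reaction where irradiation adds most spots while the no-enzyme count stays low.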